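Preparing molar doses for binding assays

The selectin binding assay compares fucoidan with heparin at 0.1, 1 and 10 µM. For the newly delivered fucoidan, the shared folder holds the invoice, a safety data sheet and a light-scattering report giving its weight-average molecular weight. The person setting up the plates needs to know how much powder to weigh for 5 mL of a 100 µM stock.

The usual calculation multiplies concentration, volume and molecular weight, but it assumes that the powder is fucoidan. Material containing no detectable fucoidan can still return a polymer-sized value and carbohydrate infrared bands. If it were mannitol, the molarity could be wrong by tens of times or more and would name the wrong substance.

1. Screen the lot for infrared absorption at 1210–1260 cm⁻¹, because its absence suggests missing sulfate.
2. Establish that fucose is a major component by mass, since size cannot. Heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C. Dry, redissolve, filter and quantify by anion-exchange chromatography with pulsed amperometry, using fucose, glucose, mannitol and uronic acid standards.
3. Cross-check sulfate by combustion analysis. Sulfates per residue equal roughly 2.25 × (%S/%C) if residues have six carbons and all sulfur is bound sulfate.
4. If these agree, weigh 0.5 mg per kDa of molecular weight for a nominal 100 µM stock. If fucose or sulfate is missing, replace the powder.

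While waiting, report only lot and mass concentration, marked "identity unverified."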